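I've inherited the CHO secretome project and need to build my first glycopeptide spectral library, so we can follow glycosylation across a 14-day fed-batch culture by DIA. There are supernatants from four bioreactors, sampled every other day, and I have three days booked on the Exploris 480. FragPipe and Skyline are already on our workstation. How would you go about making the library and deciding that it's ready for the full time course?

I'd build a DDA library from a fractionated pool of all reactors and days, so that early and late glycoforms are represented. Digest about 1 mg of buffer-exchanged protein, enrich by HILIC, reserve some unfractionated material and split the rest into six to eight high-pH fractions.

Spend half the booking on duplicate DDA runs, starting with a 90-minute gradient, 120,000 MS1 and 30,000 MS2 resolution, and stepped HCD at 20/30/40. Add iRT peptides throughout. Search with FragPipe's glyco-N-HCD workflow against Chinese hamster, contaminants and any recombinant product, using CHO-appropriate glycans and 1% peptide and glycan FDR. Import the search results directly into Skyline, since FragPipe 22.0's default glyco-N-DIA library export drops glycans without UniMod identifiers. Direct import may avoid that loss, but compare unique peptide-glycan pairs before and after, and check that Y ions are retained.

Use the remaining time for DIA with the same gradient and collision energies, running five pool replicates, a short dilution series, and early and late samples. I'd call the library ready if it retains the identified glycan compositions, median CVs are below 20%, signals track dilution, and your priority sites show their main glycoforms at both ends of the culture. Inspect a few dozen peaks manually, since glycoforms share fragments and often coelute.

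Strong oxonium signals without library matches suggest gaps, which extra DDA on those samples can fill, provided the glycans aren't being dropped during library building. If an antibody product swamps the host proteins, deplete it with Protein A first. The roughly 30 time-course samples will need their own booking.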